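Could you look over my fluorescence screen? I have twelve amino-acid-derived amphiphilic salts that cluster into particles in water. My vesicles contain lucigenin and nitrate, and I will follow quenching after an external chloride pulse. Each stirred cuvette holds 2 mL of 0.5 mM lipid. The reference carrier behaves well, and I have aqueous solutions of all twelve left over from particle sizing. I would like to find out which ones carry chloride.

Make fresh 5 mM stocks in neat DMSO and dose straight into the cuvette, without passing through buffer. Salts like yours can be active from DMSO but silent from plain water, so using the leftovers could cost you real hits.

1. Begin with 20 µL, which gives 10 mol% in your cuvettes and about 1% DMSO.
2. Reach higher doses by pipetting more of the same stock, since changing its concentration may change aggregation.
3. Pair each volume with a DMSO-only run, and stop increasing it when the solvent makes the vesicles leak.
4. Repeat a few salts from water and from 95:5 water/ethanol, using identical doses and the same vesicles. Any difference remaining after blank subtraction points to delivery.
5. Call an aqueous negative inactive only after trying DMSO, and list stock solvent and concentration with every potency.

Step 4 tells you whether this advice holds for lucigenin, as the evidence is sparse and conflicting. Plain water can fail in electrode assays, whereas water/ethanol can perform like DMSO in pH-gradient assays, for reasons still unknown.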